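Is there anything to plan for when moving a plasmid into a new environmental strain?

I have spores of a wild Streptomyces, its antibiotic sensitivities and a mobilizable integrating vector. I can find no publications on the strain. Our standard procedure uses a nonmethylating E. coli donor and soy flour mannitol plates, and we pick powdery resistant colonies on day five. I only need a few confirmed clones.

The most useful change is to split your very first mating between soy flour mannitol and casein starch agar. The plate alone can make the difference between no exconjugants and plenty, even when the strain grows on both. With only one medium, you could spend weeks adjusting heat shock and cell numbers to no effect.

A liter of casein starch agar takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, adjusted to pH 7. Supplement both media with 10 mM MgCl₂ and spread equal portions of each mixture. Little is known about how many strains behave this way, so your paired plates are the test.

Cross those media with two donors, ET12567/pUZ8002 and S17-1. Not every Streptomyces restricts methylated DNA, and the methylating S17-1 sometimes wins by more than an order of magnitude.

Finally, picking only powdery colonies on day five may lose good clones. Allow at least ten days. Added magnesium or calcium can temporarily leave exconjugants shiny and sporeless, so move those onto unsupplemented selective plates and verify integration by PCR.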